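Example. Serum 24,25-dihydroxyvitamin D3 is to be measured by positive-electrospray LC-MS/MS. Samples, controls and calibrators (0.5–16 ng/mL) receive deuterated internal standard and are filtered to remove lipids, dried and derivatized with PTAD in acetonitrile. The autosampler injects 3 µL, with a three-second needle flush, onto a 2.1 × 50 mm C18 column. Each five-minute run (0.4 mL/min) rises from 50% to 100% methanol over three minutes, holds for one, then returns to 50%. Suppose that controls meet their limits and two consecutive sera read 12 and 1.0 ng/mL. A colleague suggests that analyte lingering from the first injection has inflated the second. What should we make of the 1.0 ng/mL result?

If that 1.0 were wrong despite passing controls, carryover is a step they could miss, since a control only reveals it when it is low and follows something high. The deuterated standard wouldn't correct for it either. The likely hiding places are the needle, given its brief flush, and the column.

The size needed is the difficulty for your colleague's idea. The first serum is only twelve times the second and sits within the calibration range. Adding 0.2 ng/mL would take about 1.7% carryover, and creating the whole result would take about 8%. A working autosampler typically carries over roughly 0.1% or less, which here means about 0.01 ng/mL, well inside ordinary assay imprecision. Column retention is also unlikely to supply the difference. The PTAD adduct of this dihydroxy metabolite should elute during the gradient, and the minute at 100% methanol then provides roughly three to four column volumes of wash.

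I would accept the result as 1.0 ng/mL. Meaningful inflation would require an injector fault, and nothing here suggests one. If carryover wasn't recorded during validation, a blank after the 16 ng/mL calibrator will document it, but this sequence gives you no reason to withhold the result.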